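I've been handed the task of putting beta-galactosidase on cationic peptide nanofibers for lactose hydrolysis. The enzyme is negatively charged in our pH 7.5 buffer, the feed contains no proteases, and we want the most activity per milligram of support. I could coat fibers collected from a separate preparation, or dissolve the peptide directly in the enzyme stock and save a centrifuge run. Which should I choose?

The routes differ in what the protein meets along the way. The shorter one bathes it in individual amphiphiles, and a molecule that is harmless when packed into a fiber may be inhibitory on its own. Cationic dipeptide conjugates behave that way toward RubisCO.

I don't know that this peptide does the same to beta-galactosidase. If it does, the shortcut would give a feeble catalyst, and I might abandon a useful support. Opposite charges should favor surface binding, and nothing in the job requires burying the enzyme.

I'll favor coating, with residual monomer removed before the enzyme arrives. My starting conditions will be 2.5–5 mM peptide, brief sonication and three days at room temperature. I'll pellet at about 400,000 g for an hour at 4 °C, resuspend in fresh buffer, and load for 16–20 hours in the cold. I'll also assay enzyme alone, with fresh monomer, and with isolated fibers at matched peptide concentrations. Only if the monomer proves harmless will I consider the shortcut.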